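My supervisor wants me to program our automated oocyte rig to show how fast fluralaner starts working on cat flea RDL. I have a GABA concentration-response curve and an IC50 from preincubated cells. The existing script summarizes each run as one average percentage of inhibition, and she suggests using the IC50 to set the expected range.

I cannot assume the first change will be downward. Lotilaner, another isoxazoline, can boost the first low-GABA peak of unexposed fly RDL by roughly 30% before inhibiting later ones. That is slender grounds for predicting fluralaner on a flea receptor, but it is a good reason to look. Our IC50 cannot settle it, because first contact was over before those responses were recorded.

The main change is therefore to the script. It must retain values above control and report every pulse separately, or a rise could cancel a fall. I will have it output 100 × test current / last control current, separately for peaks and pulse ends.

Each run gets a drug-naive oocyte and GABA at about EC10. I will program five 30-second control pulses, one each minute, then five with fluralaner and GABA arriving together. Control runs get a known open-channel blocker, which should inhibit on pulse one, and a purity-checked inactive enantiomer, which should stay within about 10% of baseline. I will report potency separately.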